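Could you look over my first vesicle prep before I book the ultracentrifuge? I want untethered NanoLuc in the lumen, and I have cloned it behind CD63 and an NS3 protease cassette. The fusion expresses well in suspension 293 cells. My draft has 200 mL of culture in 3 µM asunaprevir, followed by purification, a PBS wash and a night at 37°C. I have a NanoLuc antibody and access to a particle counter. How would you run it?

Take the asunaprevir out of your main culture and drop the overnight incubation. Vesicles made under inhibitor carry almost entirely tethered cargo, and even 72 hours at 22 or 37°C will not appreciably release it. Nobody has established why, and leftover drug cannot be the whole answer, because drug-free vesicles stall too. Fortunately, uninhibited cleavage appears slow enough for some fusion to reach forming vesicles and release cargo there.

1. Transfect and grow the cells in serum-free medium at 37°C, without drug.
2. Add two small cultures. One gets 3 µM asunaprevir to mark uncleaved fusion. The other expresses unanchored NanoLuc to measure passive loading, which should be negligible.
3. Harvest at 48 hours. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
4. Count particles, then analyze immediately or freeze at −80°C.
5. Blot cells and vesicles for NanoLuc. Free cargo runs at its own mass plus remaining tags, with fusion roughly 60 kDa higher, depending on construct and glycosylation. The inhibited control should be nearly all fusion.
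6. Calculate cleaved fraction = free/(free + fusion). Also compare free signal per particle, since cutting before sorting could give a high fraction with little loaded.
7. Treat aliquots with proteinase K, with and without detergent, and blot again. Enclosed cargo should be digested only with detergent.

If little is free, change the production conditions or linker. A DnaB mini-intein modified for C-terminal cleavage may load more, though it also stops cleaving after isolation. Test delivery separately, as you may need an endosomal escape enhancer such as about 50 µM chloroquine, titrated for toxicity.

This advice rests on Cre blots in one producer line, so I cannot promise a percentage. Lower drug doses, withdrawal before harvest, prolonged dialysis and faster cassettes are untested. Compare any of them against drug-free production and run a cleavage time course on an aliquot.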